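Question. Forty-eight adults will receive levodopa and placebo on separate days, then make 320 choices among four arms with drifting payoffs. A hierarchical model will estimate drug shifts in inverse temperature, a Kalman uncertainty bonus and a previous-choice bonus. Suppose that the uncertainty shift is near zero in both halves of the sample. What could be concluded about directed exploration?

Model answer. The analysis estimates the strength of repetition but prescribes its time course. A wrongly prescribed shape biases the remaining estimates, and does so in every replicate. Pooled genetic screens illustrate this: forcing strain depletion to scale with generations can yield false hits on which replicates agree.

Here, repetition beyond one trial favours arms of low uncertainty and is charged against exploration. If levodopa weakens that repetition, the charge is smaller on drug, and a true fall could appear as no change in both halves. The result therefore wouldn't establish that exploration is unaffected.

Perseveration should be controlled with the whole choice history. Start a trace at zero for each arm, and move it a fraction α toward one after selection and toward zero otherwise. Fit drug shifts on its weight and on logit α, alongside the other shifts. Cross-validate both repetition models with Kalman uncertainty and with the number of distinct alternatives sampled since an arm's last selection, which can fit at least as well. Report how the exploration shift varies among the four.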